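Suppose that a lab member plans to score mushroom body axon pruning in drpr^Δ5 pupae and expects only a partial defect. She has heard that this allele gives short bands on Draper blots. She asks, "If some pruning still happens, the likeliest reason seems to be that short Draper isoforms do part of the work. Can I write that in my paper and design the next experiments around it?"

No. You may offer that as a hypothesis, but you cannot state it as a finding. Adult Δ5 heads yield bands at the sizes of Drpr-II and Drpr-III, although the brains show no Draper staining. The deletion spares the coding sequence, so the bands may be Draper, but cross-reaction remains possible. Their activity and their presence in pupae are both unsettled. Δ5 also causes strong defects in ovaries and adult brains, so do not describe it as milder than a true null. Proceed as follows.

1. **Collect nervous tissue at your pruning stage.** Results from adult heads need not hold in pupae.
2. **Blot with 5D14 at 1:500.** This C-terminal antibody reveals the short bands in heads, though it cannot rule out an N-terminal fragment. Include wild type and, if available, a confirmed protein null to identify nonspecific bands.
3. **Do not substitute staining or total mRNA.** Both can mislead. The frameshift drpr^CR1 stains negative while making extra Drpr-III, and its total drpr mRNA rises in heads even though Drpr-I is lost. Its remaining protein also disqualifies it as your null control.
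4. **Cross Δ5 to a deficiency covering draper.** This is the key test, because replacing one Δ5 copy with no gene should reduce any activity the allele supplies.
5. **Score those pupae beside homozygotes and wild type.** Match their ages so that developmental timing does not distort the comparison. Worse pruning over the deficiency suggests residual activity, while an unchanged score does not exclude it.
6. **If pruning worsens, first try deleting the coding region or an exon common to every isoform.** Verify protein loss and score that line, since it shows how much pruning proceeds without Draper.

For now, describe the phenotype as that of Δ5, and set up the deficiency cross before committing to experiments on isoforms or redundant receptors.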